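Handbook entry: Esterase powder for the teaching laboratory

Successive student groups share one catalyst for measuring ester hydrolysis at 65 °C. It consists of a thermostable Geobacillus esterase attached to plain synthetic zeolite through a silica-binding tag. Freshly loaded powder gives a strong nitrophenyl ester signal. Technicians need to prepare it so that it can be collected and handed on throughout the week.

1. Rotate each 5 mg in 100 µL of 10% glutaraldehyde, pH 6, for 90 minutes at 4 °C, then wash thoroughly. Without surface amines, only a protein network secures the enzyme, and the familiar 0.5% may leave around half unsecured.
2. Soak treated and untreated samples in 1 M betaine, pH 6, for three five-minute periods at room temperature. Unlike buffer, this exposes reversible attachment.
3. Assay input, liquids and powder, because this recipe comes from limited experience with glycosidases. Active liquids indicate insufficient crosslinking. If total activity drops, titrate downward while checking retention.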